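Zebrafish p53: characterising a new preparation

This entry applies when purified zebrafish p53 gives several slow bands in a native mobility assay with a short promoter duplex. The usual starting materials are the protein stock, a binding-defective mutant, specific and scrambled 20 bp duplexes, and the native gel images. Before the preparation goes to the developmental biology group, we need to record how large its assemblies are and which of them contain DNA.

The usual approach is to detect binding on a native gel and size crosslinked protein on a separate SDS gel, which leaves no secure way to match the bands. One gel can supply both answers. Although glutaraldehyde reacts poorly with duplex DNA, mildly fixed human or mouse p53 keeps a short duplex through cold SDS-PAGE. Retention must be checked for the zebrafish protein.

1. Give the specific and scrambled duplexes different infrared dyes, so they can compete within a lane.
2. Titrate fresh glutaraldehyde between 0.01% and 0.5%. Use a low level that preserves the native oligomer, because excess distorts migration. For mammalian p53, 0.025% is suitable.
3. Allow complexes to form for 15 minutes at 25°C, using at most 2.5 µg protein and 250 ng DNA in 50 µl. Fix for 20 minutes.
4. Prepare unfixed and probe-only samples alongside. Retention is supported if dye joins the protein ladder only after fixation. Include protein alone to reveal background, and the mutant, which should assemble without dye.
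5. Add SDS sample buffer and leave the tubes unheated, since retention after heating is untested.
6. Separate on a 4–12% MOPS SDS gel at 150 V and 4°C for about 3.5 hours, until the 50 kDa marker is three-quarters down. This spreads out the large species. Free probe may run off.
7. Scan both dyes before staining, then superimpose the protein image. This is the decisive step, because protein ladders also form without DNA. Mammalian p53 shows dye near 260 kDa and at further intervals of 200–250 kDa, with each duplex adding only about 12 kDa.
8. Judge specificity from competition and the upper bands, because nonspecific DNA also labels single tetramers.

Record apparent sizes and relative dye loading. The retained fraction is unknown, so do not report affinities or duplexes per complex. Cross-check the assemblies against native gels.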